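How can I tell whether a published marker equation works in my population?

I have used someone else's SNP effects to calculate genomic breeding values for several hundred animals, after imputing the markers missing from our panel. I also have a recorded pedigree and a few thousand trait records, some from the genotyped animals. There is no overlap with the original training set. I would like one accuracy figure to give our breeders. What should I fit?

You want the genetic correlation between the genomic value (GEBV) and the trait, from a two-trait animal model fitted by REML with the pedigree relationship matrix.

The key choice is to let the GEBV have a residual. Adding up marker effects involves no environment, so a heritability of one sounds right. But the model judges inheritance against your recorded pedigree, and mistaken parents, swapped samples and imperfect imputation all spoil the match. The estimate can fall to around 0.4.

Run the GEBV alone first, with a mean, an animal effect and a residual, and investigate those errors if heritability is clearly below one. Then bring in the trait with its fixed effects, keeping ungenotyped relatives. Leave the genetic and residual matrices unstructured, requiring only that they be positive definite. You need the residual covariance because some animals appear in both traits.

Suppressing independent GEBV noise should multiply the correlation by roughly the square root of GEBV heritability, and suppressing a positive residual covariance should push it upward. Those are predictions from algebra, which you can check by refitting with the constraints.

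Give your breeders the GEBV heritability and standard errors as well. With a few thousand records, the accuracy could easily have a standard error of 0.2, and no residual structure will rescue an unsuitable equation.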